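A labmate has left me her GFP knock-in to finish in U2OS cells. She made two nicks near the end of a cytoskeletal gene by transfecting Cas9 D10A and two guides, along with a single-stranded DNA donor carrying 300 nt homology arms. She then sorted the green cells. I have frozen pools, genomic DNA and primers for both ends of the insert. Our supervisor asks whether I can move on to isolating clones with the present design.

Is there anything here that needs redesigning first? A payload going in between two nicks reminds me of insertion by LINE-1 ORF2p. There, a genomic flap primes copying of a polyadenylated RNA, and the enzyme apparently can start on the tail instead of at a short binding site. Green cells can then hide many bad first-strand junctions, and binding sites near 30 nt are the sensible starting point.

But her donor is DNA, and it goes in by homology-directed repair. Nothing is being reverse transcribed from a tailed RNA, so that concern does not apply. The homology arms can stay as they are.

I will plate single cells and genotype them in the normal way. For each junction, I will pair a primer outside the homology arm with one inside GFP, so leftover donor cannot score as a knock-in, and sequence the product. A PCR across the locus will let me check insert size and any untagged allele for indels. I will keep clones with correct sequence and the expected localization. I can start thawing today.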